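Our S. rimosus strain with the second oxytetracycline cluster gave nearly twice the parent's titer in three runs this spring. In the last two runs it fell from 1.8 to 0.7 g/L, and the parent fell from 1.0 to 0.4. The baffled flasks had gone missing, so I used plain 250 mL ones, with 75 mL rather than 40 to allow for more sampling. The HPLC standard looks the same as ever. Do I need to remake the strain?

No, your strain looks fine. It made 1.8 times as much as the parent before and makes 1.75 times as much now, so the second cluster is still doing its job. Both lost about 60%, which points to something they share, and the flask change is by far the best suspect.

Oxytetracycline production is very sensitive to oxygen supply. Removing the baffles and nearly doubling the volume both cut oxygen transfer, especially once the broth is thick with mycelium. The cultures can still look well grown while producing poorly.

Borrow or buy baffled 250 mL flasks and return to 40 mL, with the same closures, shaker speed and throw as in spring. If you're stuck with plain ones, use about 25 mL at 250 rpm, or fit a stainless steel spring around the bottom to improve aeration and break up clumps. For sampling, take only 0.5 to 1 mL at a time or set up extra flasks to harvest whole. Weigh them at the start and before sampling, because evaporation from small volumes can inflate titers.

You can confirm this in one run. Grow both strains at 40 mL baffled and 75 mL plain, in triplicate, using one seed culture per strain and a single batch of medium. I'd expect the baffled flasks to return to around 1.8 and 1.0 g/L. Record pH and biomass too, as oxygen-starved cultures often turn more acidic.

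If the baffled flasks also stay low, check whether a medium ingredient changed lot, particularly the complex nitrogen source, and compare old with new. Next, start fresh seed cultures from frozen stocks, making sure that they are well aerated too, and measure the shaker's actual temperature. Your unchanged standard largely clears the HPLC, though it doesn't test sample preparation, so check that the broth is still acidified the same way before you spin it. Otherwise, much of the oxytetracycline can stay with the solids.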